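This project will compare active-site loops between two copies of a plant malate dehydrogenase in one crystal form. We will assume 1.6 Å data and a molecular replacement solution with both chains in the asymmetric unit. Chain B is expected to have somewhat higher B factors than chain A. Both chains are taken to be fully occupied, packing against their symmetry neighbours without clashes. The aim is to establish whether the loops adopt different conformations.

Both chains will be built and refined directly in the measured cell. Each round will combine manual correction against the ordinary and difference maps with restrained refinement, using one free-R set throughout.

A different strategy is called for when a whole molecule has one-third occupancy and overlaps its symmetry mate. Its density is then weak and superimposed, and, given high-resolution data and an ordered copy, a temporary tripled cell lets REFMAC5 separate the images by filling unmeasured reflections from the model. Here every chain has full occupancy and its own space. Higher B factors would blur chain B somewhat, but there would be no second image to remove.

We will relax any noncrystallographic symmetry restraints on the active-site loops so that real differences can emerge. Each loop will be checked with an omit map, and geometry and rotamers will be validated. We will then superpose the protein cores and inspect lattice contacts near any displaced residues. Loop differences supported by the omit density will be reported from this conventional refinement.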